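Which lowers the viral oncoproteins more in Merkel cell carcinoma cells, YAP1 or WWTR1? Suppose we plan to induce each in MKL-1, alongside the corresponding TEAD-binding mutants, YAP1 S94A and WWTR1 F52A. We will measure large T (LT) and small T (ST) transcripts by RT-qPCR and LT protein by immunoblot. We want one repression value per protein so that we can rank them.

Start with what contributes to a measurement. On a log2 scale, write an induced culture's transcript level as b + n + e. Here b is that line's uninduced level, n is the nonspecific effect of doxycycline and overexpression, and e is the construct's own effect.

1. Remove b by calculating R = log2(induced/uninduced). This leaves R = n + e.
2. Try removing n with the mutant. Taking n as shared, R(wild type) − R(mutant) = e(wild type) − e(mutant). This gives the desired answer only when the mutant's effect is zero.
3. Insert the known directions. In MKL-1, the wild-type proteins roughly halve T antigen transcripts, making e about −1. Both mutants raise them, making e positive. The subtraction therefore comes out too negative.
4. Consider the ranking. Each protein's score now contains its own mutant's rise, so two equal repressors would look different if their mutants raised T antigen unequally.
5. Remove n with GFP in the same vector instead. With R(GFP) as the estimate of n, e = R(construct) − R(GFP) for each of the four constructs.

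To obtain these terms, grow all five lines in biological replicates with and without 2 μg/mL doxycycline, and measure LT and ST RNA after 3 days. An R(GFP) away from zero signals a nonspecific response. Replace medium and doxycycline on day 3 and blot LT on day 6, since a twofold change may fall short of significance by qPCR. Retain both mutants, because loss of repression in a mutant is the evidence that TEAD binding is needed.

Why should a protein that cannot bind TEAD raise T antigen at all? The cause is unknown. It may associate with other activating partners, but that is conjecture, and none of the algebra depends on it. Rank YAP1 and WWTR1 by their effects against induced GFP, and report each mutant's effect separately.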